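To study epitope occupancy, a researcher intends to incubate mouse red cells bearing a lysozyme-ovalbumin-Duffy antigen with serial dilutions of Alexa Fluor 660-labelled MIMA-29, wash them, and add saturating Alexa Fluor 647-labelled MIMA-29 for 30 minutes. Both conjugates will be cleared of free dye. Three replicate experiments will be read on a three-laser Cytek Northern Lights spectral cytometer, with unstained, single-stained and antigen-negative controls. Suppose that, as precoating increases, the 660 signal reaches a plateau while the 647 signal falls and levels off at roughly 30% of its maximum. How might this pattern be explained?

Your two conjugates compete for the same epitope, so the fall in 647 is expected, and the floor is what needs explaining. The 660 plateau shows that binding approached saturation during precoating. It doesn't show that those antibodies stayed put afterwards.

I would first consider whether 660 fluorescence is being assigned to 647, since their spectra overlap and such an error would also level off. However, your instrument can separate these dyes using their signatures across the red detectors. With good single-stained references, overlap mainly broadens the distributions, and a false signal worth 30% of maximum would need a substantial unmixing error. That would be obvious in cells stained with saturating 660 alone. If those unmix to about zero 647, you can dismiss it. Energy transfer between neighbouring dyes is also possible, but it would mainly quench 647 and lower the floor.

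The more substantial issue is that binding is reversible. Washing removes free 660 antibody, and any site vacated afterwards is taken by the excess 647 antibody. Replacing 30% in 30 minutes needs an off-rate of roughly 2 × 10⁻⁴ per second, or a half-life of about an hour, which is ordinary for an antibody. Competitor can also capture an epitope when one arm of a bivalently bound IgG briefly lets go, so 647 can rise without an equal loss of 660.

The likeliest explanation is therefore real competition with partial exchange during the washes and second incubation. Once precoating is saturated, adding more cannot prevent that turnover, so the floor needn't represent a separate pool of unblockable epitopes. To confirm this, vary the second incubation from a few minutes to two hours. I would expect 647 to climb as 660 declines, with a lower floor after brief, cold staining.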